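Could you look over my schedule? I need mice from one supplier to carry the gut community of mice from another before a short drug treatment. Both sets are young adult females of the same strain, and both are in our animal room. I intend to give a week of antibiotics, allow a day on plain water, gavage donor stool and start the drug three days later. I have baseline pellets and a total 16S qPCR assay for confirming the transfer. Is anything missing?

House each recipient with one untreated, age-matched donor in place of the gavage. Depleted Jackson mice become donor-like after about a day with a Taconic partner, whereas faecal or caecal gavage takes about a week. Your schedule would probably test the drug on an incomplete community.

After the day on plain water, put each pair in a fresh cage with autoclaved supplies. Sample on days one and three, then weekly. Day three is a reasonable drug start. Keep pairs together for two weeks, since stability after earlier separation is unknown, and remember that donors will share anything in the food or water.

Confirm transfer by sequencing, because total copies recover even in mice given nothing. Use your baseline pellets to identify variants distinctive of each colony. Recipients should gain nearly the donors' count and keep few of their own. Include untreated mice from both suppliers and an antibiotics-only group.

These timings may not hold for your colonies, so pilot your direction for four weeks. Gavage sometimes works only one way, and co-housing is not a proven remedy.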